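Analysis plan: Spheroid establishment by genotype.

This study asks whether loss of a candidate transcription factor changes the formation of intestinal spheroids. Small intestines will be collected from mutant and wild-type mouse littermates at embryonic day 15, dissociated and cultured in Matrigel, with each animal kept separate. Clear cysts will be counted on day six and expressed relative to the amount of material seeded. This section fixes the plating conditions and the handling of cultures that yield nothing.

Embed equal amounts of material from every embryo directly in ordinary Matrigel domes, and maintain them in EGF/Noggin/R-spondin medium throughout. Consistent input and handling are what make the counts comparable.

Direct embedding does distort establishment when the material is a collagenase/dispase digest of adult intestinal wall after crypt removal. Those cells should first attach to set gel for an hour in liquid medium and then be covered, or many animals will appear unproductive. The tissue here is fetal, and true fetal spheroids establish readily in domes. No attachment stage will be added. They also require R-spondin, so the switch to basal medium used for adult-derived spheroids does not apply.

A scorer blind to genotype will count the cysts. Replicate wells will be averaged to give one value per embryo, and genotypes will be compared with litter as a blocking factor. Cultures with no cysts will be retained as zeros unless a technical fault, such as contamination or a detached dome, was recorded. Genotype differences will be reported with confidence intervals.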